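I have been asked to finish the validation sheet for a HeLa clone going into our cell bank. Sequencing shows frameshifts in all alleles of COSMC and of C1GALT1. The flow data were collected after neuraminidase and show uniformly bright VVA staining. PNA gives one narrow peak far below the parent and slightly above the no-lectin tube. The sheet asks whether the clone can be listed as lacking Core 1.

Most people would accept the genotype and treat the small PNA shift as background, and here that is right. I would hesitate if only COSMC were disrupted, since the presumed pseudogene COSMC2 appears to chaperone C1GALT1 weakly and can leave some real Core 1 in human cells. But this clone also lacks C1GALT1, so a backup chaperone has no synthase to assist. Adding a labeled lectin commonly raises fluorescence a little anyway. I will list the clone as Tn-positive and lacking Core 1, attach the sequencing and histograms, and bank it.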